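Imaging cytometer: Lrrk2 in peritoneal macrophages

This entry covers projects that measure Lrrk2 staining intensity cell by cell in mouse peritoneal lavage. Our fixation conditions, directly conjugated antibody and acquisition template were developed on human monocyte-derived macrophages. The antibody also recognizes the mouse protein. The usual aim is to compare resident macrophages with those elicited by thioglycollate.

Use mouse Lrrk2 BAC transgenics (JAX 012466) as your measurement animals.

1. Order them together with knockouts. Cultured mouse macrophages carry only about 20% of human levels, so wild types may match background despite antibody changes. The unmutated transgene, driven by its own promoter, roughly closes that gap.
2. Stain both genotypes together and subtract each population's knockout median from its transgenic median, because background varies between populations.
3. Pilot with nontransgenic littermates too, because validation is slight and native detection needs checking here.
4. Label results as overexpression, since extra protein may affect the cells.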